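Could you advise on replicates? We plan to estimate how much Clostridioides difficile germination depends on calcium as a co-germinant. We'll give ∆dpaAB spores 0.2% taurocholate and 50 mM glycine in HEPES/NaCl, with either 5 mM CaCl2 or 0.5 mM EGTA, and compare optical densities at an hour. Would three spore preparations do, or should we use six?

Before counting, consider how much your baseline removes. A treatment that disables two functions inflates the apparent contribution of one, and replication only makes that error more precise. Immunologists risk this when knocking down Sec22b to block one delivery route, since endosomes that aid antigen presentation can disappear too.

Your EGTA would remove the signal along with the low-micromolar calcium that germination appears to need, probably as a cofactor. You'd overestimate the dependence in every preparation.

Start with three, using untreated buffer with no added calcium as the baseline, and let their spread guide you. Spend the spare effort on a separate EGTA titration, from zero to 50 µM. At the lowest blocking dose, check whether equimolar CaCl2 rescues, and whether it stimulates alone.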